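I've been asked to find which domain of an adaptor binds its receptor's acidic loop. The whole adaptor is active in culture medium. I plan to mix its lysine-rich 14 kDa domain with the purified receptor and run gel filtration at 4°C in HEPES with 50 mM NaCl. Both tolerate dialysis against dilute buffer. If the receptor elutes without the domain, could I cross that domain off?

I would be inferring absence from whatever remains after processing. Processing removes loosely held things first, and the remainder looks as though it never had them. Macrophages lifted from a dish by long, warm enzyme digestion stain weakly for the surface marker CD11b, probably because the harvest itself cuts it.

My harvest is the column. Lysines facing an acidic loop suggest attraction between charges, which salt screens while the run dilutes and separates the partners. The error would be a false negative, and I might discard the right domain.

So no, I couldn't. A charge-driven complex that functions in medium can hold at 5 mM NaCl yet mostly come apart at 10 mM. That is known for just one pair, but it makes 50 mM a poor starting point. I'll dialyze, mix and run in 20 mM HEPES, 5 mM NaCl, pH 7.2. Free domain may adsorb to the resin, which I can tolerate, so I'll score co-elution on gels against single-protein runs. Then I'll check by thermophoresis in that buffer with 0.05% Tween 20, where neutralizing the lysines should weaken binding.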